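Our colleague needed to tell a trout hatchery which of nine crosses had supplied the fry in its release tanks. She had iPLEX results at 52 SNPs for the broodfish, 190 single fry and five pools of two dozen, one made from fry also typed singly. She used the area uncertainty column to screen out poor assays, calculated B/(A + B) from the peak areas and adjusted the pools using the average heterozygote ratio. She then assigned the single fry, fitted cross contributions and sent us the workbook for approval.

Two changes are needed before this goes to the hatchery.

The first is to put the uncertainties into the calculation itself. An assay can pass screening and still show a small area for an allele the fish lacks, probably through baseline noise. A stray area of 1 beside a true peak of 9 makes a homozygote look 10% B. Recalculate all samples as x = area_A − uncertainty_A and y = area_B − uncertainty_B. Heterozygotes should barely move, whereas homozygotes may bunch much more closely.

Mark totals of x + y below about 3 as missing, reviewing uncalled assays to settle the threshold without discarding strong ones. Then raise negatives to zero and take p = atan2(y, x)/(π/2) in radians. Summarise each SNP's called genotypes by mean and standard deviation. Please include plots of sqrt(x² + y²) against p for both versions, as the case for subtraction comes only from such plots and may not hold on a cleaner panel.

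The second change concerns the pools. Her adjustment fixes the midpoint but assumes that homozygotes read 0 and 1, when they can miss by a quarter of the scale. Interpolate linearly from the observed AA mean (frequency 0) to the AB mean (0.5) to the BB mean (1), and clamp anything further out. Verify this on the pool with known members, checking that rare alleles survive the subtraction.

Then refit contributions against mean parental frequencies with nonnegative least squares, weighting by squared Welch t between the clusters flanking each pool reading. Normalise them to one and describe them as approximate.

For single fry, normalise the three class normal densities at p into genotype probabilities and repeat the assignment. Run it again with a 1% genotype error rate, since narrow clusters let one conflicting SNP overturn a family. Neither model is known to be superior, but allow for error if heterozygotes occasionally lose a whole peak.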